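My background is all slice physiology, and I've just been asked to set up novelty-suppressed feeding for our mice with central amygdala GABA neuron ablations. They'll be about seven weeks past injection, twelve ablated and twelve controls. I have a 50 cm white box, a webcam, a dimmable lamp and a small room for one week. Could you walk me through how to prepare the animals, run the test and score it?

Handle the mice for three days, reporting any seizures to your veterinarian before fasting. Weigh them and remove food for 18 to 24 hours, as your protocol allows, in clean cages with water. Stagger removal to match fasting times, testing balanced groups over two days.

After an hour's acclimation, place each mouse in a corner of the bedding-lined box, with a chow pellet secured centrally on white paper at about 300 lux. Film from transfer until the first bite, up to ten minutes. Immediately measure five-minute intake alone in the home cage, since these ablations can alter appetite, then reweigh and refeed. Clean between mice.

Score latency to bite blind, ignoring sniffing, and use a log-rank test with non-eaters censored. These ablations can cause epilepsy by seven weeks, and novelty may trigger seizures that delay eating. Score freezing, head nodding, forelimb clonus and falls, and analyze with and without seizing mice. Video misses subtle seizures, so calling a delay anxiety requires EEG during testing. Try spare mice first, dimming the lamp if most never eat.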